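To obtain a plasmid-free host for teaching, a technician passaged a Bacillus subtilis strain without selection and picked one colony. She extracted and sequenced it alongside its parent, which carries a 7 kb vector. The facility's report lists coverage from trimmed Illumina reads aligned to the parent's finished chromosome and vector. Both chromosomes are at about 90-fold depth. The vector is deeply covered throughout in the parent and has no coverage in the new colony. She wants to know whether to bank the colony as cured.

A hasty verdict would reject this negative on the grounds that plasmids sometimes vanish during sequence analysis. Following the data from cell to report shows why that objection does not apply.

DNA is extracted, turned into a library, and sampled as reads. Each molecule contributes reads roughly in proportion to its length and copy number. Dividing by length gives depth, so plasmid depth is approximately chromosomal depth multiplied by plasmid copies per chromosome.

Many workflows next assemble the reads. At that stage, a program such as SPAdes can discard a complete plasmid from both the contigs and the final graph. When a negative comes from searching those files, one has to go back to the reads.

Her coverage figures came directly from reads aligned to a finished reference. No assembler stood between her sample and the result, so there was no opportunity for that loss. She can read the report as usual.

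1. She confirms that sampling was sufficient. With the chromosome at 90-fold depth, even one vector copy per chromosome should give depth of that order.
2. She checks the positive control. The parent shows that this extraction, library method and reference reveal the vector when it is there.
3. She takes breadth as covered vector bases divided by vector length. It is complete for the parent and zero for the colony.
4. She takes relative depth as median vector depth divided by median chromosomal depth. For the colony, this is also zero.
5. She records "vector not detected in the reads" and banks the colony as cured.

Strictly, reads describe only the DNA that reached the library, but the parent processed alongside makes loss during preparation unlikely. Loss during culture is what she intended. Running a plasmid assembler would add nothing, since there are no vector reads for it to assemble.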